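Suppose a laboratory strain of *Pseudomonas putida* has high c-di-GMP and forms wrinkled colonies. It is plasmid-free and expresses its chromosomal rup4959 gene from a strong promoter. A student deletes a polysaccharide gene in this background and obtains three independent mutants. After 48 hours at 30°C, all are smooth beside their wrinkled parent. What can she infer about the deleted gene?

A colony's texture reflects the signal its cells make and their ability to answer it with matrix. Comparing textures therefore tests the deletion, provided that the strains share the same signal source.

That condition can fail when each strain receives a pBBR1 rup4959 plasmid by electroporation, which reportedly can rearrange it. Such experiments call for mating and plasmid checks.

Here, every mutant inherited the cyclase on its chromosome, so no cyclase plasmid could have been damaged during delivery. The ordinary inference follows: the deleted gene is probably needed for wrinkling. She should confirm this by routine complementation.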